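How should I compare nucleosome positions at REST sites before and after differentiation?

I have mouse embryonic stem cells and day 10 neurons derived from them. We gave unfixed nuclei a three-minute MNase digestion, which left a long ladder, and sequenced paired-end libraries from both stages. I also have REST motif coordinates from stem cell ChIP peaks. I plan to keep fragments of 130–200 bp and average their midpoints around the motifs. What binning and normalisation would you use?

Your short digestion of unfixed nuclei matters more than the binning. In such preparations, occupied REST sites can yield central fragments of about 122–137 bp, sometimes tailing into the core nucleosome range. Your filter could count bound REST as a nucleosome, so REST leaving would resemble nucleosome eviction. Fortunately, many real nucleosomes still carry linker DNA, which lets you separate them.

1. Use 162–188 bp for flanking nucleosomes and make a separate 122–137 bp track. Leave 138–161 bp out of the flanking profile. Losing those reads, including the canonical 147 bp class, is worth it.

2. In the stem cells, plot fragment length against midpoint distance from the motif. Put your nucleosome minimum above the lengths where the central cluster fades, while keeping the flanks. These sites contribute too little to show in a genome-wide histogram.

3. Confirm that both stages were similarly digested and use identical windows. Count each class's midpoints in 10 bp bins, smooth over three bins, and divide by the mean of the plotted region. This measures positioning rather than absolute occupancy.

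4. At bound sites, look for a short-fragment peak inside a long-fragment gap flanked by arrays. The gap does not prove nucleosomes are absent, since the cutoff could hide fragile ones, a known possibility at CTCF sites.

5. Cluster sites by their stem cell central signal, then plot both classes for those same clusters at both stages to expose subsets hidden by averaging.

6. Before naming the particle or claiming REST has left, run REST ChIP at both stages and H3 ChIP after light and heavier digestion. Central H3 that drops with digestion suggests fragile nucleosomes. Arrays alone cannot establish binding, and may persist after most central signal disappears.

These windows come from one protocol and cell line, the particle's identity is unconfirmed, and other labs' results are mixed, so let steps 2 and 6 decide for your cells.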